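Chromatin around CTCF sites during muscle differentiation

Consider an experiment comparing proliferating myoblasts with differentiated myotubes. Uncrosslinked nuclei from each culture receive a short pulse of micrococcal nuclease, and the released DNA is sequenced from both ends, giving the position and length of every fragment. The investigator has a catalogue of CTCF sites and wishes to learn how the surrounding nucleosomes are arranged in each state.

Nearly nucleosomal length does not guarantee a nucleosomal origin. Under these conditions, a bound site may produce fragments of about 122–137 bp, overlapping the customary 130–200 bp selection. Nucleosomes with linker still attached offer a cleaner measure.

1. Assign 162–188 bp fragments to the flanks and 122–137 bp fragments to a separate central profile. Exclude the lengths between, including 147 bp.
2. Display length against motif-relative midpoint for the state with greatest binding, and keep the flanking minimum above the central cluster. This check matters because laboratories have obtained differing results. A genome-wide histogram cannot substitute, as these sites supply too few fragments.
3. Using identical windows and comparable digests, count midpoints in 10 bp bins, smooth across three, and divide by the regional average.
4. Group sites by central signal in the bound state, and inspect both classes in those groups in both cultures.

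A central gap among long fragments may still conceal fragile nucleosomes. Identifying the occupant, or concluding that CTCF has departed, requires H3 ChIP following light and heavier digestion, together with CTCF ChIP from each culture.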